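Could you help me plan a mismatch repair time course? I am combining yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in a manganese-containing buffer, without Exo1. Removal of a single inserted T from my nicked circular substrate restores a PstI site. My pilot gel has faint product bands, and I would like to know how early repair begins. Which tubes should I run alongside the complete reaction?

The natural first choice is a tube without Mlh1-Pms1. It will probably look clean, yet it could make repair seem to begin too early. PstI cuts the insertion-free strand even while the extra T remains. Once Mlh1-Pms1 nicks the other strand close by, digestion gives product bands with no synthesis at all.

1. Prepare one mix with substrate, nucleotides, metals and every protein except polymerase δ. Msh2-Msh6 must stay in, because it helps activate nicking.
2. Split the mix on ice, add polymerase to one half and buffer to the other, and sample both at identical times, since nicks accumulate too.
3. Linearize, digest with PstI, and compute 100 × fragments / (fragments + full-length linear DNA).
4. Plot both curves and their difference, which approximates synthesis-dependent repair.
5. Confirm once that endonuclease-dead Mlh1-Pms1 removes the polymerase-free signal.

To establish mispair dependence, substitute Msh2-Msh6(F337A), which binds mispairs poorly but still restrains strand displacement. Do not subtract a series lacking Msh2-Msh6, because unrestrained polymerase δ can restore extra sites and exaggerate the background.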